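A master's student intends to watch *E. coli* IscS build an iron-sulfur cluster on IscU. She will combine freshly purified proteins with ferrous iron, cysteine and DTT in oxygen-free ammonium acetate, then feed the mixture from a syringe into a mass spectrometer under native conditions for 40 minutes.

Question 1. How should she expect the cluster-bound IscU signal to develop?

Answer: The reaction itself runs in ammonium acetate, which inhibits this assembly. Expect weak or slow growth, even with healthy proteins.

Question 2. How can she recognize a buffer effect?

Answer: She should first compare anaerobic absorbance at 456 nm in acetate, ammonium formate and Tris/NaCl, matching pH and reactant concentrations.

Question 3. What should she do if acetate lags?

Answer: If formate clearly does better, she should infuse in 200 mM ammonium formate, pH 8.0. If both lag equally, she should react in Tris/NaCl and exchange timed samples into acetate for spraying.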